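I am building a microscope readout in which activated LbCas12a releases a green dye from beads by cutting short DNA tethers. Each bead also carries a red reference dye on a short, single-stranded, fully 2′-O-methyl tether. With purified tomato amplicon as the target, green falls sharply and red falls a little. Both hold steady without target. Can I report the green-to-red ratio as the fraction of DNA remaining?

Your red tether is probably being cut too, so that ratio would overstate the DNA remaining. Neither 2′-O-methyl nor phosphorothioate throughout fully stops activated LbCas12a.

Rebuild the reference tether entirely from locked nucleic acid (LNA). A mixture of LNA and DNA would only delay cutting or favor certain sites. Evidence for protection is limited and inconsistent, so test it on your beads. Image them with and without target for longer than usual, and require matching red signals while green drops. Then divide each green-to-red ratio by its starting value.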